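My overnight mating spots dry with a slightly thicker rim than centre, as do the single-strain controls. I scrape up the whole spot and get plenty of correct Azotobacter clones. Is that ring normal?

Yes, that's normal. It's the coffee-ring effect: as the drop dries, liquid flows towards its edge and carries cells with it, leaving a denser rim. Cells at the edge also have better access to nutrients, which can make the ring more obvious by morning.

Your single-strain controls do the same thing, so there's no reason to suspect an interaction between donor and recipient. Scraping the whole spot collects both rim and centre, and with plenty of correct clones, you can carry on exactly as you are.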